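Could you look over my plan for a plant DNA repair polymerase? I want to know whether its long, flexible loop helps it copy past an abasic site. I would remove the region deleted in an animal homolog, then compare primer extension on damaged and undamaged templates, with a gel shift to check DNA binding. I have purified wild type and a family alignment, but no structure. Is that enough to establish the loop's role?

Check the endpoints in your alignment before cloning, looking for conserved residues at either edge. In a fish Pol θ domain, a borrowed deletion impairs hairpin extension by removing one arginine at the primer-contacting hinge, while the loop body is dispensable. Whether your enzyme or lesion bypass behaves similarly needs testing.

If your cut includes a conserved edge residue, make two additional proteins: an interior deletion sparing the edges, and your original deletion with only that residue restored. Two templates cannot separate these possibilities, because the same residues are missing on both. Nor can the gel shift, since an impaired polymerase can bind normally.

Titrate all three against wild type on the abasic template, keeping undamaged DNA as a reference. If the original deletion stays active, the segment is dispensable in that assay. Otherwise, full rescue by the single residue implicates the boundary, and partial rescue may mean both contribute. With no rescue, check folding and try a smaller interior deletion. Claim a role for the body only when edge-sparing deletions and internal point mutations both impair folded enzyme.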